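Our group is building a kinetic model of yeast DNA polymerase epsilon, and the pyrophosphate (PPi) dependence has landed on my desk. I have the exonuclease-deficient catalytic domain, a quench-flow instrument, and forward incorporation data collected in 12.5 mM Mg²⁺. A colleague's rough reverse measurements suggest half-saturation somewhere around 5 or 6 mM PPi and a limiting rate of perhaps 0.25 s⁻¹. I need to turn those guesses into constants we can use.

I should start every reaction with Mg²⁺, with PPi already beside the enzyme, and finish the concentrated ones within about 20 seconds. Only around 5 mM PPi remains dissolved with magnesium, and stopping there would leave me at half-saturation. Since the solid takes roughly 30 seconds to appear, I can work well above that limit.

1. I will confirm that PPi does not bind this enzyme without metal, then combine it with magnesium-free enzyme and DNA radiolabeled at the primer's terminal nucleotide.

2. The other syringe will supply Mg²⁺ and about 20 µM of that same dNTP, unlabeled. This keeps released label from returning and the primer from shortening further.

3. Planning with k = kmax[PPi]/(Kd,app + [PPi]), I will span 1 to 12 mM, reaching about twice the expected Kd,app.

4. At 12 mM, our guesses give k near 0.17 s⁻¹ and a half-life, 0.693/k, of four seconds. I will measure when our buffer turns turbid to make sure several half-lives fit. If precipitation comes first, this approach fails.

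5. I will check that labeled dNTP appears as a single exponential and that the rates follow one hyperbola. Premature stalling would suggest precipitation. Declining early rates at high PPi would send me back to test more Mg²⁺.

6. I will not scale rates by calculated catalytic metal occupancy. If chemistry greatly outpaces nucleotide release, slowing it moderately changes little, and such scaling could underpredict the top rate severalfold. That expectation rests on one other polymerase under one set of conditions, so I must retest if chemistry proves limiting or PPi exceeds total Mg²⁺.

7. I will call the constants apparent, since free Mg²⁺ is uncontrolled and only pretranslocated complexes bind PPi productively. A binding signal that slows while growing in amplitude with PPi would indicate that selection. For intrinsic constants, I will fit forward and reverse data globally with translocation included.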